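A worm biologist would naturally assume that a dimmer superoxide dye means less superoxide. But when the dye MitoSOX shares an agar plate with the sulfide-releasing compound GYY4137, the compound can quench it, through chemistry that is still unknown. The animals go dark, and the drug looks like a superb antioxidant.

Cancer researchers can be similarly fooled by the blue stain for senescence, a state of lasting growth arrest. After the drug bafilomycin, cells that look senescent by other measures barely stain, probably because the enzyme that makes the colour is out of action. The mechanisms differ, but each treatment breaks a link between the event and its visible sign.

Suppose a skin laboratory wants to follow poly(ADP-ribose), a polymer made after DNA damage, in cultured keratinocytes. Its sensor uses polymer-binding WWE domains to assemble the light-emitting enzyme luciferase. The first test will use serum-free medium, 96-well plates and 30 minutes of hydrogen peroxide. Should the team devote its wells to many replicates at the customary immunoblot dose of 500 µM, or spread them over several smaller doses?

The link at risk here is luciferase, which is as exposed to the treatment as the dye and the staining enzyme were. If it is hindered, the team will underestimate the polymer and may decide that the sensor doesn't work in skin cells.

There are specific grounds for suspicion. In bone cancer cells, the sensor's output increases from about 12.5 to 50 µM peroxide and is suppressed at higher doses, probably by oxidative interference. Keratinocytes may have a different window, which favours the spread of doses.

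The team should try doublings from about 3 to 200 µM, with eight wells each, and repeat them in cells carrying a nonbinding version of the sensor, R163A. Dimming of both relative to vehicle would flag interference. The dose to adopt is one where the sensor's curve is heading upward and the mutant's stays level.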